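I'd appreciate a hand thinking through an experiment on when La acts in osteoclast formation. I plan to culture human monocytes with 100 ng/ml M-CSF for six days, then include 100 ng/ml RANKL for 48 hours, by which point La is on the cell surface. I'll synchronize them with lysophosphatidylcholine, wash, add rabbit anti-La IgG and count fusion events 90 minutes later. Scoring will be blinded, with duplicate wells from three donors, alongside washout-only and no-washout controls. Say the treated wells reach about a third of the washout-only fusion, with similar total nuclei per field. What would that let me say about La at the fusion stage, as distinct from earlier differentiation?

The treated and washout-only wells share their entire history until the antibody arrives. Lysophosphatidylcholine holds fusion-ready cells before membrane merger, so differentiation, lipid exposure and washing should cancel in the comparison. Ninety minutes is too short for altered differentiation to plausibly remove two thirds of fusion, and similar nuclear counts argue against cell loss. Syncytia formed before release do not cancel in a ratio, however, so the no-washout value should be subtracted from both groups. If it has not been, the true inhibition is greater than it appears.

What also fails to cancel is the presence of antibody. Bound IgG might keep membranes apart regardless of its target. To remove two thirds of fusion by general coating, it would need to cover much of the contact area or be concentrated at fusion sites. An antibody against one protein usually occupies little of an already crowded surface, so general coating is the less likely explanation, while concentration at fusion sites would itself place La where fusion occurs.

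The reagent could also act through Fc receptors, which bind rabbit IgG, or through a preservative such as azide. A large, rapid block from dilute soluble IgG in clean buffer is unlikely, but washout-only wells cannot measure it. Nonimmune rabbit IgG in matched, preservative-free buffer would check the reagent, and an antibody binding another comparably abundant surface protein would check both bulk and Fc engagement by coated cells.

The result would therefore support a role for surface La at the fusion stage, in cells that have already differentiated. The timing follows from the design, while the attribution to La is the likeliest reading and would be firm once those control antibodies leave fusion intact. It would not exclude an additional earlier role, show that La itself merges membranes, or distinguish hemifusion from pore opening and expansion.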